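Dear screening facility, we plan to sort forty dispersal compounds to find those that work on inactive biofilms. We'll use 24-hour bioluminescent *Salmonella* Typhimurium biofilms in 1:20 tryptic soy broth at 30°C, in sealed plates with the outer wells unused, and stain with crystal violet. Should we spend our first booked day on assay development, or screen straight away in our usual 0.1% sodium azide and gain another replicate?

Evaporation at the edges is the usual concern with such screens, but your seals and layout deal with it.

What catches my attention is that every hit will be defined against an "off" state that nobody has measured. Systems that should be idle often retain enough activity to have a real effect. In protein production, for example, a vitamin uptake plasmid can help bacteria that lack the polymerase supposed to transcribe it, possibly through weak background expression from its many copies.

Your supposedly idle component is the azide-treated biofilm. At 0.1% its cells can probably still respond, so compounds that need their cooperation could enter your hit list. Another replicate would only reproduce the error.

Please take the development day. These biofilms need about 6% (w/v) azide for 2 hours, far beyond preservative strength, for reasons that remain untested. We'll run 0.5–10% beside azide-free wells, read luminescence every 15 minutes overnight, and select the lowest dose and shortest pretreatment that hold it at background. Because these quantities can be lethal, we'll weigh in the hood and wash plates before acidic staining steps. During screening, keep azide at full strength and include azide-only wells to confirm that biomass stays attached. For compounds that stop working, remove the azide and check that dispersal comes back.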